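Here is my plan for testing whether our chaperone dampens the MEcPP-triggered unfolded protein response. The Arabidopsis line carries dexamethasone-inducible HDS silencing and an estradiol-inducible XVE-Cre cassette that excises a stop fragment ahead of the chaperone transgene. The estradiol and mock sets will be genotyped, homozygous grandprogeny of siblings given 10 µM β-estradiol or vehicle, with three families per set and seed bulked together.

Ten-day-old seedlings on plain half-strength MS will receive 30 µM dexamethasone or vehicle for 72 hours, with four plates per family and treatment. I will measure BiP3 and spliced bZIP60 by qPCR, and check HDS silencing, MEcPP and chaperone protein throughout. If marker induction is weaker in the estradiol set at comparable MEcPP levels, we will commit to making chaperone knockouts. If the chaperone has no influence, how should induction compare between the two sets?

The seedlings you will assay are two generations removed from the estradiol. That matters because estradiol exposure, XVE activation and a burst of Cre could each disturb a stress response in treated plants. Here, the excision is inherited, while the inducer and the induced Cre should be long gone. An inherited side effect is conceivable, but there is little reason to expect one consistently across three families, and bulking the seed together removes the obvious difference in maternal environment.

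Mosaic excision would be a concern in the treated generation, but genotyped, homozygous descendants settle that. Leaky excision in the mock set, or silencing of the activated transgene, would shrink the contrast, and your chaperone protein measurements would reveal either.

The dexamethasone treatment is strong and long enough to deserve some thought. By 72 hours, BiP3 could have levelled off and bZIP60 splicing could be declining, so a modest protective effect might be harder to see than it was earlier. However, an inert chaperone would leave both sets on the same time course. This limits what you could conclude from a negative result, but it would not create the weaker induction on which you plan to act. Likewise, any stress from dexamethasone or its receptor system is shared by both sets, and unequal HDS silencing or MEcPP accumulation is something you already measure.

So if the chaperone has no influence, I expect BiP3 and spliced bZIP60 to be induced to the same extent in both sets, each relative to its own vehicle control, within the variation among families. Those three families per set are the replicates for the comparison, with the plates improving each family's estimate.

I am confident in that expectation, and I would go ahead as planned. Consistently weaker induction at comparable MEcPP would be good reason to make the knockouts.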